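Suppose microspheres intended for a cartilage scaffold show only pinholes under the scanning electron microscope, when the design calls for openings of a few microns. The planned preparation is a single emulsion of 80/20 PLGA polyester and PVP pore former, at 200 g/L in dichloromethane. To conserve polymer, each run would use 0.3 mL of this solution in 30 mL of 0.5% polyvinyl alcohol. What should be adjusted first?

Check the oil-to-water ratio by dividing the polymer solution volume by the bath volume. Here it is 1%, at which this formulation gives submicron pores, for reasons that remain unsettled. Micron-scale pores form at 2–2.5%. Avoid a generous increase, because they become small or vanish from 3%.

To correct it, remake the batch with 0.6–0.75 mL in the same 30 mL. Homogenize at 10,000–13,000 rpm for one minute, evaporate overnight, freeze-dry, wash out the PVP and sieve to 40–100 µm.

Etching the existing powder in sodium hydroxide and ethanol is a poor substitute. After more than three minutes, particles made at 1% are highly porous, but most pores are still below a micron.

If the fault persists, prepare 1%, 2%, 2.5% and 3% batches with the same stock, speed and vessel type. Image whole and cracked spheres, since a skin can conceal pores. When a middle ratio is best, repeat it and fix it. When an end ratio is best, test beyond it. When none differs, stay at 2% and increase the PVP share.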